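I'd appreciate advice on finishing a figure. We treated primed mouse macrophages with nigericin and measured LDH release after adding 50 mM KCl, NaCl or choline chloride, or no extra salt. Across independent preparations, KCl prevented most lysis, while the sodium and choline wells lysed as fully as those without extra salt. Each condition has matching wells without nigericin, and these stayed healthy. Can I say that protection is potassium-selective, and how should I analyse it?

The standard approach compares equimolar salts at one high dose, and its weakness is that the controls sometimes protect as well. With amoebic killing, for example, 50 mM NaCl can prevent so much lysis that potassium's advantage becomes clear only on titration. Your sodium and choline wells lysed fully, however, so nothing is masking the difference. The single-dose comparison answers your question, and you do not need full curves.

Subtract the matching nigericin-free release from each condition. Average technical wells within each preparation, then compare KCl with each control in an analysis that treats preparation as a block. Report both differences with confidence intervals. For the figure, show every preparation as a percentage of its own no-addition lysis, so readers can see that the controls remain near 100%.

You can then state that 50 mM added KCl protects selectively under these conditions. Equal additions of chloride and osmolytes did not reproduce the effect, which is consistent with a requirement for potassium efflux. If you also want to say that potassium leaves before the cells rupture, measure its loss at earlier times.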